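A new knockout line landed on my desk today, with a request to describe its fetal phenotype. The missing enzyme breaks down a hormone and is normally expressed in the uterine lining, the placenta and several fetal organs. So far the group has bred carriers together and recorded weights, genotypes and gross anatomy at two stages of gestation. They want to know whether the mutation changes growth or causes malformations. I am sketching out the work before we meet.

The expression in uterus and placenta is what catches my eye. A carrier mother or a mutant placenta could change conditions for the entire litter, including the fetuses I would ordinarily use as controls. Similar weights across genotypes might mean that all are equally affected.

I will ask for pregnancies with two wild-type parents, timed alongside new carrier matings at both stages. The breeders should be colony mates of similar age and parity. Their fetuses get a column of their own, never merged with the wild types from carriers.

Within litters, I will subtract wild type from null. Across matings, I will subtract the new controls from the wild types of carrier parents, counting mothers as replicates. Adding the two gives the full phenotype. Each stage gets its own analysis, and anatomy gets scored blind in every group.

I only know of support for this from Dio3 on one background, so our line may behave differently. If the wild-type groups match with a tight interval, littermates will do for that measure. If they differ, I will review plug times and litter sizes and present both baselines.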